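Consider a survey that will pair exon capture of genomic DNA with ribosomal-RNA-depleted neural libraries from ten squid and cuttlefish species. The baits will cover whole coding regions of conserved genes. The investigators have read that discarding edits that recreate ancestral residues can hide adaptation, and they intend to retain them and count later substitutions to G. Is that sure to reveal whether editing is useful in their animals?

No, although it is a sensible starting point. Discarding those edits can indeed understate adaptation, since ancestry establishes only past tolerance. A scarcity of substitutions most likely reflects useful editability, though constraint on the surrounding sequence might also produce one.

Even the direction of the difference between recoding and synonymous edited sites varies among laboratories. Compare their substitution rates in the captured genes, altering first the species panel and then the definition of ancestral editing.

For each lineage, accept ancestral sites edited in at least two species outside it, one or more sharing the ancestor in question. Let N and S be the nonsynonymous and synonymous counts above 10% editing, and Nw and Sw those below 5%. Then calculate:

NA = S × Nw/Sw

Expected substitutions = NA × RN + (N − NA) × RS

NA caps the A-preferring sites. RN and RS are the corresponding A-to-G rates at equally conserved unedited adenosines in edited genes, measured separately within and beyond 200 bases of recoding sites. The expectation is a floor only if these rates apply at edited positions and G-preferring sites change at least at RS.

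Compare the observed count with simulations incorporating sampling error, across trees and thresholds. Accept a consistent deficit as support for the group, and otherwise report which choices change the answer.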